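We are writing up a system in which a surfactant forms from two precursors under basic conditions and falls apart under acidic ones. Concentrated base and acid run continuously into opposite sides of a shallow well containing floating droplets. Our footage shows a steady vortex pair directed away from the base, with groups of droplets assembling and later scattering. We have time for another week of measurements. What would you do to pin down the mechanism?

Work from the assumption that your feeds stir the well themselves. At molar strength and millimetre depth they can create that vortex pair without surfactant, so its orientation does not prove a Marangoni mechanism.

On the first day, weigh known volumes of the feeds and bath. Compare the buoyant speed, Δρgh³/(48μL), with the pumping speed, Q/(hL), where h is depth, L is width, μ is viscosity and Q is feed rate.

Spend most of the week on three conditions: the full mixture, the mixture lacking one precursor, and the mixture lacking the other. Keep both feeds running and the level constant. Give your results table separate columns for flow pattern, speed and grouping. Features common to all three conditions do not need the product, while those unique to the full mixture implicate it. You may well find that the feeds circulate droplets and the surfactant groups them. Water feeds are no substitute, as they remove density contrast along with the reaction.

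Finish by reversing the density contrast with an additive that barely affects surface tension. If buoyancy is responsible, the circulation should weaken or turn around.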